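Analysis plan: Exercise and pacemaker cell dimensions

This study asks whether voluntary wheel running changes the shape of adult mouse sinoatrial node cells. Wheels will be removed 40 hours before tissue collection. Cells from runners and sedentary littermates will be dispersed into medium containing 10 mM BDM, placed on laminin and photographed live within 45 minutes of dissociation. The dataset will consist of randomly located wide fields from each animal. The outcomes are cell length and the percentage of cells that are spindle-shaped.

The standard medium will be retained. The 40-hour interval passes in the intact animal, and imaging follows isolation promptly, so deterioration in culture does not apply.

That deterioration occurs over about 40 hours in BDM or without an uncoupler, when cells shorten and round apart from a fresh-looking few. Under those conditions, 20 µM (S)-nitro-blebbistatin conserves both outcomes, and approximately 6.5 µM blebbistatin conserves length with minor spindle loss. Because laboratories disagree, anyone adding a culture arm should verify this locally in whole fields.

For the present study, a blinded observer will classify all cells and record counts per field. Spindle percentage will equal 100 × elongated cells / total cells, including rounded cells. Midline length will be measured for elongated cells and labeled accordingly.

Each mouse will contribute one value per outcome. Running and sedentary animals will be compared in a linear model with litter as a blocking factor. Both differences will be reported with 95% confidence intervals, alongside plots of individual animals starting at zero.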